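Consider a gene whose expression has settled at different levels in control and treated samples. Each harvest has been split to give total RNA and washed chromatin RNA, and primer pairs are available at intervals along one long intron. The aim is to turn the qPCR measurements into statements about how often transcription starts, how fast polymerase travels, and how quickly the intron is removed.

An intronic amplicon counts its target from synthesis until destruction, whether or not the intron has been excised. Its steady-state signal is therefore the productive initiation rate F multiplied by that whole lifetime.

For position x in an intron of length L, the lifetime has three parts. Polymerase moving at speed v finishes the intron in (L − x)/v. Processing at rate ks takes 1/ks. Degradation of the excised lariat, running 5' to 3' at speed kd, reaches x after x/kd. If a preparation contains a fraction f of the lariats, and few polymerases terminate within the intron, then:

S(x) = F[(L − x)/v + 1/ks + fx/kd]

The slope is F(f/kd − 1/v). Treating chromatin as purely nascent sets f to zero, but washing does not guarantee this. When f/kd approaches 1/v, the slope vanishes, and faster splicing rescales the profile just as reduced initiation would. This requires slow degradation and is unlikely in typical long mammalian introns. Total RNA helps because its f is known to be 1.

1. Tile both fractions and inspect the calibrated control total RNA. A decline means kd exceeds v, so slower splicing, which adds a constant, makes the treated/control ratio rise toward the 3' end. A rising control means kd is below v, so faster splicing produces that rise.

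2. Estimate the speed change from the fold change in termination-window over gene-body polymerase reads, assuming constant termination dwell time.

3. Fit both ratio profiles with replicate errors for changes in F and ks, sharing chromatin f across conditions. Vary the baseline rates and inspect the posteriors. Test whether reduced kd could explain a rise instead.

4. Predict chromatin from a total-only fit with f = 0. Support for retention is sparse and indirect, so look for a predicted decline that your own data lack.

5. Compare spliced/unspliced ratios, which equal splicing rate over mRNA decay rate, after measuring both half-lives. Trust the direction of the processing change above its magnitude.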